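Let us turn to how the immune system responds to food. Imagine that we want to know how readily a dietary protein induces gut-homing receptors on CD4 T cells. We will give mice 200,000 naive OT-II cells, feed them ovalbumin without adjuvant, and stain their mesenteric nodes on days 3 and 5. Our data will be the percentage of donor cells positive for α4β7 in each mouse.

The usual approach is to use that one transfer size and credit the percentage to feeding. Its flaw is that you cannot see what your cell number contributed. After intraperitoneal ovalbumin with poly(I:C), we know it contributes: 50,000 to 200,000 OT-II cells give a higher α4β7+ fraction in these nodes on day 3 than 5,000 do.

We have changed the route and dropped the adjuvant, so we begin by finding out whether that carries over. Write down how large a difference would alter your conclusion. Then set up recipients of 200,000 and of 5,000 cells, feed them identically, and stain their nodes side by side on each planned day. Please don't skip day 3. In the injected mice the gap is gone by day 5, so late agreement cannot vouch for your early readout.

For each day, take the high-dose mean minus the low-dose mean and calculate its confidence interval. If the interval rules out the difference you wrote down, use your usual dose for that day's nodes. If it doesn't, carry a same-day 5,000-cell group into the experiment, and report the gap, its interval and both doses.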